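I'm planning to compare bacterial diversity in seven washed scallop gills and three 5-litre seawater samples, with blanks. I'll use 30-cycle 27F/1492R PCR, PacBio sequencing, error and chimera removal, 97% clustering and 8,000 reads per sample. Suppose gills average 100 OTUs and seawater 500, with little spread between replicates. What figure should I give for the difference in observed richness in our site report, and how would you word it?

Let's start with what we are counting: distinct sequence clusters among 8,000 reads from whatever these primers amplify. That responds to evenness as well as to the number of taxa present. If a gill symbiont takes most of the reads, rare residents go unseen. That would limit a claim about total richness, but observed richness at a fixed depth is still a fair description.

Now imagine the two bacterial communities were equally diverse. Could nonbacterial DNA give us 100 against 500? These primers can pick up algal chloroplasts in seawater and sometimes host ribosomal DNA in tissue. Chloroplasts might add roughly tens of OTUs, well short of 400. Host products would have to consume the great majority of gill reads to create a fivefold gap, and they would be obvious from their length or classification. We should remove nonbacterial and organelle sequences during cleanup, before subsampling to 8,000.

Could the method itself create the extra clusters? Thirty cycles produce some errors and chimeras, but filtering and 97% clustering should leave far too few to explain this difference. Reagent contaminants would tend to inflate whichever samples have little bacterial template, probably the gills, which would narrow the gap. Our blanks will show whether that matters. A selective gill community with fewer detectable taxa than seawater is much the likeliest reading.

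So we can give a difference of 400 OTUs, or 80% lower in gills. With those sequences excluded, I'd write: "At a standardised depth of 8,000 reads per sample, mean observed bacterial richness was 100 OTUs in washed scallop gills (n = 7) and 500 in 5-litre seawater samples (n = 3), based on near-full-length 16S sequences clustered at 97% identity. Gills therefore averaged 400 fewer observed OTUs, or one-fifth of the seawater value." We can add each group's standard deviation beside its mean.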